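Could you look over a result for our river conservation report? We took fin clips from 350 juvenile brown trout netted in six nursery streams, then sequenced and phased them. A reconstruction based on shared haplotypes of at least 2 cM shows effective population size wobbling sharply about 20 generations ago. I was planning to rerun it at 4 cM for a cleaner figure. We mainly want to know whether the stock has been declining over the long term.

Look for siblings first, since nursery streams often hold whole families. In IBDNe, segments from ancestors under 1.5 generations back can feed a wobble near generation 20 even when perfectly detected. Your longer cutoff would preserve them while discarding information about the older history you need.

Start by simulating a smooth trout history with matching sampling, recombination and marker density, keeping the genealogies. Strip out true segments below that age, plus calls that overlap them in the same pair. Compare the curves before and after for both true and called segments, which separates family effects from detection errors.

That removal can flatten much of a simulated dip, but your real segments have unknown ages. Instead, estimate each pair's shared genome fraction from total segment length and map length, allowing for diploidy. Thin the sample at several thresholds reaching full and half siblings. This shortcut is unvalidated and can inflate recent sizes, so calibrate it on the simulated fish.

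The idea comes from parasite simulations and labs' results vary, so confirm it for trout. Report the long-term direction, and treat the wobble as a possible artifact unless independent records support it.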